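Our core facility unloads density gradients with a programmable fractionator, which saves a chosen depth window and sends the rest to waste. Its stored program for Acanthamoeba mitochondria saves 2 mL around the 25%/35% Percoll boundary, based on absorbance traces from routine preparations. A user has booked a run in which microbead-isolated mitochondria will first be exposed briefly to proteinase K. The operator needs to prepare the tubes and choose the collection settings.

**1. Most operators would first reuse the stored window, or widen it upward in case beads fall off. Why can both choices fail?**

Both can send the main band to waste. Protease-treated mitochondria can remain intact and travel down to 35%/50%. The likely cause is that digestion frees them from low-density pieces of other organelles that had held them up. Beads make no difference to the interface that untreated mitochondria reach, and the unloading instrument has no bearing on where a band forms.

**2. How should the run be carried out?**

Program the instrument to save two separate windows of about 2 mL, centered on 25%/35% and 35%/50%. Expect the treated mitochondria in the deeper one.

Blend stock Percoll with an equal amount of double-strength buffer, giving 50% in 0.28 M sucrose, and thin portions with isotonic buffer. Build duplicate gradients from 2 mL of 50%, 2 mL of 35% and 4 mL of 25%.

Rinse the organelles free of inhibitors and hold some back untreated. Give the remainder 10 minutes of protease at room temperature, using a dose found to remove surface proteins without reaching the intermembrane space. Stop on ice with 0.5 mM PMSF and two volumes of cold buffer plus inhibitors. Spin for 6 minutes at 12,000 g and gently resuspend.

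Centrifuge the loaded gradients for an hour at about 42,000 g and 4 °C in a swinging-bucket rotor. After unloading, wash each fraction with 12 mL of isotonic buffer and pellet for 10 minutes at 15,000 g.

**3. What is needed before saving a new default program?**

Absorbance alone establishes neither identity nor condition. Assay mitochondrial and contaminant markers in both windows from both tubes, and verify the membranes by electron microscopy or protease protection. Support for the shift is limited to one strain, its cause is unproven, and preparations carrying little attached membrane may not move.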